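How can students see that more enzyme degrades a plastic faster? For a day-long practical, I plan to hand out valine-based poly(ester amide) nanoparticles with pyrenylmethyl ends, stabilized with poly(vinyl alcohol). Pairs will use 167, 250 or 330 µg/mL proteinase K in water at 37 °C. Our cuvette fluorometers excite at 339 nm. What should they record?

Best answer: Don't worry about the enzyme's own fluorescence, since tryptophan barely absorbs at that wavelength. The catch is that students will be watching a dye's neighbourhood and treating it as a progress bar. A neighbourhood can change in an unexpected direction, and then change back, while the reaction carries steadily on. With one pyrene reading at the end of class, the doses might look alike or even reversed, and students would decide that extra enzyme does nothing.

Tell them beforehand that I_III/I_I goes up in these particles. It begins around 0.61, close to the water value, possibly because the backbone is polar, and reaches 0.67–0.69. It may then ease back to about 0.65, although the summit comes before degradation is over.

Have each pair measure I(387 nm)/I(376 nm) on 6.5 µg/mL intact particles, add enzyme, and repeat every few minutes, with an enzyme-free cuvette for comparison. They should plot the gain over their first reading and report the time of the maximum. Expect about an hour at your lowest dose, but try the series before class, since this much enzyme may already saturate the particles and you may need lower doses to see a difference.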